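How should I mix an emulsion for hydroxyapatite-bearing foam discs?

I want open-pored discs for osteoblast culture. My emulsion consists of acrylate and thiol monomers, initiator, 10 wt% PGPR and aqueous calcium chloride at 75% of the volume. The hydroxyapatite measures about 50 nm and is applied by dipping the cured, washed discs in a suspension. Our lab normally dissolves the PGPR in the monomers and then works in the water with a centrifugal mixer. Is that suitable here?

When particles and a little surfactant stabilize an emulsion together, the order in which they reach the droplets can decide the outcome. Premixed surfactant can prevent a stable emulsion, probably by changing particle wettability, while surfactant added after all the water can leave closed pores. In that case, you would dilute it in monomer, add it ahead of the last water portion, and emulsify by shaking. Experience with that sequence differs among labs, so anyone using it should check it against early and final addition.

Your hydroxyapatite, however, arrives after curing. The emulsion contains no particles for PGPR to alter and no particle shells for it to penetrate. Your normal procedure is appropriate.

1. Dissolve all the PGPR and the initiator in the monomers. As the only stabilizer, PGPR needs to be present when the first droplets form.
2. Prepare the calcium chloride solution. A concentration of 1% w/v is a reasonable choice to limit Ostwald ripening.
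3. Add that solution in portions, running the centrifugal mixer at your usual settings until each is incorporated. This mixer suits surfactant-stabilized emulsions.
4. Confirm that the emulsion is uniform, with no free water, then transfer it to molds and cure it.
5. Cut and wash the discs as usual to remove surfactant and unreacted monomer.
6. Dry and fracture a spare disc, and look for windows between pores by electron microscopy. Expect smaller pores than particles would give, often a few tens of micrometers.
7. Dip the remaining discs, rinse them, and check that the coating has not blocked the windows.
8. Confirm surface mineral with alizarin red, using an undipped disc as a control for leftover calcium, and then test cell attachment and viability.

Delaying the PGPR in your recipe would simply leave the first water portions without a stabilizer.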